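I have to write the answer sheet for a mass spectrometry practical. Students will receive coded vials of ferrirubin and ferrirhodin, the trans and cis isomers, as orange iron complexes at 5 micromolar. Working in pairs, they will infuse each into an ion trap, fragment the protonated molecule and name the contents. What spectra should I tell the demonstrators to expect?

The exercise relies on a structural difference appearing as a fragmentation difference. That isn't guaranteed, because the routes open to an ion depend on everything bound to it. These vials contain the metal complexes, which give similar spectra, so the students would be guessing, and might decide that MS/MS cannot detect geometry.

It can once the iron is gone, although the reason is unknown. I'll prepare free ligands beforehand using excess 8-hydroxyquinoline at 60 °C for 30 minutes, five chloroform washes and C18 desalting of the water phase. For m/z 958.5 at about 35% normalized collision energy, the sheet will predict successive acyl losses at 846, 734 and 622 for cis. For trans it will predict a rich spectrum with intense 828, from internal hydroxyornithine loss with all acyl groups retained. Cis gives a weak 828 too, so students must judge its strength.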